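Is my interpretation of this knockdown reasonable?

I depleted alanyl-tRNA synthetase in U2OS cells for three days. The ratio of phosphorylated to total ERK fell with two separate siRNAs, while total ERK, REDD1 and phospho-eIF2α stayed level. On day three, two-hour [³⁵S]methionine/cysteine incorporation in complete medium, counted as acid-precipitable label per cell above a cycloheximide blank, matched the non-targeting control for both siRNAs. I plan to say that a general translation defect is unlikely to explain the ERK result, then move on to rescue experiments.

Yes, that reading is sound, and rescue is a sensible next step.

Such a statement causes trouble when it rests only on phospho-eIF2α and REDD1 after days of synthetase depletion. Neither is a rate, and both can look ordinary in cells that have lost most of their protein synthesis. You, however, measured incorporation directly, for this target, in replete medium, on the day you saw the phenotype. It was preserved. There is therefore no deficit to imitate, and you have no need for a three-day series of translation inhibitors.

Cite the labeling as the basis for your sentence, and show the replicate values so readers can judge its precision. Present phosphorylated and total ERK as well as their ratio. Then express an siRNA-resistant synthetase and ask whether ERK phosphorylation recovers.

Keep the word "general" in your claim. Normal bulk synthesis is compatible with losing one particular ERK regulator, so it does not by itself establish that the enzyme has a function outside translation.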